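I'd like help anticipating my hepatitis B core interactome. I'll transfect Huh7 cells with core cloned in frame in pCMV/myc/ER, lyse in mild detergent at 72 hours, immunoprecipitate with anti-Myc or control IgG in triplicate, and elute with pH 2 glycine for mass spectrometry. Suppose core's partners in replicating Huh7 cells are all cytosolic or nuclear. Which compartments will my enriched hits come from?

Tagged-bait immunoprecipitation reports physiological partners only if the bait occupies the same compartment as the native protein. Hepatitis B core has no signal peptide. It is made in the cytosol, assembles there and traffics to the nucleus. The vector pCMV/myc/ER, however, is designed for targeting to the endoplasmic reticulum: an in-frame insert acquires an N-terminal signal peptide and a C-terminal Myc tag followed by a KDEL retention sequence. Core will therefore be directed into the ER lumen and held there, separated by a membrane from its normal partners. It will somewhat resemble precore, the secretory precursor of HBeAg, and the oxidising lumen may alter its disulfides and assembly.

Two routes could still supply cytosolic or nuclear hits. Some bait may escape translocation or return to the cytosol, as happens with precore, and after lysis the arginine-rich tail can bind RNA, ribosomes and RNA-binding proteins. These could contribute a noticeable set of identifications, including some real partners. Restoring the native interactome, though, would require much of the bait to evade efficient targeting, which is unlikely. The IgG control will not remove either these associations or the luminal ones, because both depend on the bait.

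The enriched hits should therefore be led by the ER and early secretory pathway. Likely examples are BiP, GRP94, protein disulfide isomerases and other folding and ER-associated degradation factors, with a variable admixture of cytosolic and nuclear proteins. Genuine partners will be under-represented, and the ER hits would reflect the construct. Core should be recloned into a vector without the signal peptide or KDEL, such as pCMV/myc/cyto, and its localisation and capsid assembly checked before mass spectrometry, with an empty-vector anti-Myc precipitation as an additional control.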